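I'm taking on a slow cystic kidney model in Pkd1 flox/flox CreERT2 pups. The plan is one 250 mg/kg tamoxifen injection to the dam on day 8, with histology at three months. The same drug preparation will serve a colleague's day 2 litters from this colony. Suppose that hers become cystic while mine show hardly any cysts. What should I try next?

Spoiled tamoxifen would be everyone's first guess, but her cystic animals would clear the preparation. What remains is that I'd be borrowing a recipe across a stretch of rapid development. An inducible switch needn't flip as readily at one stage as at another, so a weak outcome might only mean that it seldom flipped.

For kidney Pkd1, six days matter enormously. Measured deletion goes from almost a third of alleles to a percent or two, much more than the pups' weight gain would suggest, and the cause hasn't been identified. I could end up declaring day 8 kidneys insensitive to a loss that few of their cells had suffered. More drug is a doubtful fix, since even on day 1 there is little gain above 100 mg/kg.

So my next move would be to pilot days 1, 2, 4 and 8, measuring Pkd1 directly in several litters. Every age gets a calibrated recombined-junction assay, because leftover excised circles can make an inside/outside copy ratio understate deletion. For day 8, I'd assume 1% at most and combine wells until I reach 100 positives. If deletion is as scarce as I expect, I'd seek my slow model on day 1 instead, starting near 75 mg/kg for roughly 6% deletion.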